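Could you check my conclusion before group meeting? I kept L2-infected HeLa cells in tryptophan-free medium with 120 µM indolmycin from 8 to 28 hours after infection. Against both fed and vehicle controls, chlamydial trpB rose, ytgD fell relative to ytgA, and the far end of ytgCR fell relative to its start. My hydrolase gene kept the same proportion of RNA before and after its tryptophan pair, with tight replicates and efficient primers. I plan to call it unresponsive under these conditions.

Flat ratios arise when a gene does not respond or when starvation is too mild. The second possibility matters with medium withdrawal alone, which can induce trpRBA and persistence without polarizing ytgCR. You blocked tRNA charging with indolmycin, and ytgCR polarized in the same samples, so your reading is sound.

Go ahead with the data you have. Calculate 2^(Ct5′ − Ct3′) for each replicate, plot the hydrolase beside ytgCR with confidence intervals, and report no detectable polarity at this dose and duration.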